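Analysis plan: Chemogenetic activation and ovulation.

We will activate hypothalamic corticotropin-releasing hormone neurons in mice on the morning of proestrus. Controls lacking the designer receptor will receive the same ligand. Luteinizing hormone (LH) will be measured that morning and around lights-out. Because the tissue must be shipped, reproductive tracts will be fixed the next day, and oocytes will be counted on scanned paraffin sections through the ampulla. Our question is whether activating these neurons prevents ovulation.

Sectioning will be extended through the full length of both oviducts. Oocytes occupy the ampulla only for a while, so an early ovulator could give both empty ampullary sections and low evening LH. Calling that animal blocked would exaggerate the effect.

1. We will fix both oviducts intact, with ovaries and a little uterus attached, 16 to 17 hours after the expected LH peak. Concurrent controls must show distended ampullae containing oocytes in cumulus, to validate this timing.

2. A blinded reader will examine serial sections of each ampulla. Where it is undistended or empty, reading will continue to the uterine junction. Each oocyte will be followed across adjacent sections, counted once and assigned a position. Tears and missing sections will be flagged.

3. Ampullary oocytes will be classed as approximately normal timing, and more distant oocytes as suggestive of early ovulation. Only two complete, empty series will qualify as no ovulation detected by collection, which leaves delay possible. Incomplete negative series will remain unresolved, and their ovaries will be examined for fresh corpora lutea.

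4. A surge will be scored independently, as LH above the proestrous morning mean plus three standard deviations in our assay.

5. We will cross-tabulate surge status and ovulation class for each group, retaining cases where they disagree. Vaginal cytology will not decide these cases, since estradiol produces an estrous smear even without ovulation.

6. We will report the frequency of downstream oocytes with a confidence interval. Evidence for this pattern after stress is thin, and its frequency after neuronal activation cannot be assumed.

Position dates ovulation only indirectly and does not prove that an early surge occurred. If downstream oocytes appear, we will collect another cohort earlier. To look for a trigger, we will sample LH from activation onward, initially every 15 minutes, alongside identically bled controls.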